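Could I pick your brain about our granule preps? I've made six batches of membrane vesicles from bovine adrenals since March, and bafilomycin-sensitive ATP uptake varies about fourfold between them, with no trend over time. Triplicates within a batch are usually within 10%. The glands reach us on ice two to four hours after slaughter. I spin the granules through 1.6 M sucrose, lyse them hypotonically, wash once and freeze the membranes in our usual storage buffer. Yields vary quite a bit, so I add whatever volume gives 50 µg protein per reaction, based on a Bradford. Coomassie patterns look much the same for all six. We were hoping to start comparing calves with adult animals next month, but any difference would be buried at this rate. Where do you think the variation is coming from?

I'd suspect the proportion of sealed, active vesicles, which neither Bradford nor Coomassie reports. First, though, rule out storage buffer carryover, because your dilute batches bring more of it into each reaction.

1. Buffer carryover is the cheapest cause to test. Chloride, EDTA or sucrose can all alter uptake, with chloride stimulating at low concentrations and inhibiting at higher ones. Check the recipe for phosphate and sulfate too, since a few millimolar of either in the reaction can halve uptake. Plot your existing activities against volume added, then assay all six batches together, topped up to the same storage buffer volume. If they converge, the problem was buffer or assay day.

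2. Resealing and freezing damage may vary. Compare ATP-driven acridine orange quenching and, since uptake depends on membrane potential, oxonol V responses. If these track uptake, standardise lysis ratio and time, then snap-freeze single-use aliquots at one protein concentration in about 0.3 M sucrose.

3. Gland condition may differ, with time before chilling probably mattering more than time on ice. Suspect this if preps already differ before freezing, and ask for glands to be trimmed and chilled within 30 minutes.

4. Residual chromogranin can inflate protein readings, though your similar gels make this a minor contributor. Add a second wash and normalise to cytochrome b561.

For the age comparison, prepare calf and adult glands side by side, treat each animal or independent pool as one replicate, and include a reference batch in every assay. Use the remaining batch variation to set your sample size.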